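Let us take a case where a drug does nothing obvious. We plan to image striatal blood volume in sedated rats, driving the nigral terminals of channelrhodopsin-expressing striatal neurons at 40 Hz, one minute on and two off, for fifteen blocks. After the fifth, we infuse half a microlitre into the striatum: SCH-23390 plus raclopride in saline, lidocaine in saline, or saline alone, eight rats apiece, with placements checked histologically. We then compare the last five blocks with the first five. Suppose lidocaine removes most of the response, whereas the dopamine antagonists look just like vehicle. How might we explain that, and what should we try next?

The obvious reading is that the response needs action potentials in the striatum but little signalling through D1 or D2 receptors. Spikes started at the nigral terminals can travel backwards into the striatum and invade local collaterals, releasing GABA and peptides. Lidocaine would block that invasion, while dopamine antagonists would leave it intact.

What could undo this is a failure of the antagonists to reach their receptors, since half a microlitre covers only part of the striatum. However, the same volume of lidocaine, delivered in the same way, removes most of the response, so the infusion reaches the tissue that matters. The last five blocks fall roughly 15 to 30 minutes after infusion, a reasonable window for both antagonists, and both bind with nanomolar affinity, so ordinary microinfusion concentrations leave a wide margin for dilution. The saline group accounts for rundown and for the infusion itself.

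We should therefore turn to what these neurons release. We can repeat the design with an opioid antagonist such as naloxone, or a kappa-selective one for dynorphin, an NK1 antagonist for substance P, and GABA receptor antagonists, each against vehicle. A drug that shrinks the response would identify a candidate link between firing and the vessels.

The first reading holds: at ordinary blocking doses, this result points to a response that depends on local spiking and is largely independent of striatal D1 and D2 receptors.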